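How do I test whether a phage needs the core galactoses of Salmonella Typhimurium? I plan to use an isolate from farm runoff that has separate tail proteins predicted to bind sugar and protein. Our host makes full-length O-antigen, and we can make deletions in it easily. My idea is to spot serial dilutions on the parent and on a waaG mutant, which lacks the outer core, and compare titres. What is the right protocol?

Add a waaB deletion in your smooth parent. It removes the branch galactose, Gal II. Silver-stain its lipopolysaccharide to confirm that the O-antigen ladder survives, then titre on the parent, the mutant and the complemented mutant.

Plaques on waaG cannot clear either galactose, because that mutant also loses O-antigen. Gifsy-1 requires Gal II on smooth Typhimurium but bypasses it through OmpC on truncations, and your isolate could do something similar.

Compare waaG with an O-antigen synthesis deletion that keeps the whole core, and assay adsorption even if both plaque. Combine 200 µL each of cells (10^9 CFU/mL) and phage (10^7 PFU/mL), hold for 20 minutes at 37°C, and spin for 2 minutes at 12,000 rpm and 4°C. Titre the supernatant against a cell-free tube. Confirm any protein receptor in smooth cells as well as rough.

The waaB mutant cannot test the main-chain galactose, so if everything plaques but waaG adsorbs poorly, try lipopolysaccharide competition on smooth cells. If waaB resists until complemented, conclude that wild-type infection needs Gal II, however well waaG plaques.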